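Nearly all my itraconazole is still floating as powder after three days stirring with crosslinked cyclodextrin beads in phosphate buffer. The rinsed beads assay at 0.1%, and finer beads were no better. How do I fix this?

Dissolve the itraconazole first, then load the beads from that solution. It is a very weak base with a solubility of only nanograms per millilitre at neutral pH, so almost none reaches the beads. That also explains why finer beads didn't help. Organic solvents weaken cavity binding, but supply far more dissolved drug, which can probably also lodge between crosslinks.

Ethanol, my usual first choice, dissolves too little itraconazole, so use dichloromethane and methanol, 1:1. Check beforehand that the beads swell without dissolving or turning sticky, and try more methanol if they don't swell. Shake 50 mg of dry beads with 100 mg of drug in 10 mL, capped and dark, for 48 hours. Filter, vacuum dry at 40 °C for at least 24 hours, and assay. Save the filtrate, which holds most of the drug.

Uptake depends on the drug and polymer. If it is low, dissolve 50 mg of drug in about 5 mL of the mixture and add 500 mg of dry beads. Shake capped overnight, evaporate slowly on a rotary evaporator, and dry as above. This gives about 9% of total mass nominally, although some may sit on the surface.

If that disappoints, the next step depends on what you see.

- If diffraction or a DSC melting peak near 166 °C shows crystals, halve the drug and add it in several small portions, drying between them.
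- If the beads swell only in water, try loading from 0.1 M HCl containing 30 to 50% ethanol, warmed and filtered clear. Acid helps by protonating the drug, but keep exposure short for ester or carbonate crosslinks.
- If the assay stays low, extraction may be incomplete. Crush the beads and extract repeatedly with a swelling solvent that dissolves the drug, such as DMSO. Assay the rinses too, since an organic wash can strip your product.

To find the best medium quickly, shake 20 mg portions of beads overnight in each clear drug solution, alongside controls without beads to reveal precipitation. Choose by assaying the filtered beads, since useful uptake may barely deplete a concentrated solution.

Should the drug keep ending up outside the beads, the network is probably too tight for such a large molecule. Use a less crosslinked polymer, or switch to soluble hydroxypropyl beta-cyclodextrin in acid, the approach used in the commercial oral solution.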